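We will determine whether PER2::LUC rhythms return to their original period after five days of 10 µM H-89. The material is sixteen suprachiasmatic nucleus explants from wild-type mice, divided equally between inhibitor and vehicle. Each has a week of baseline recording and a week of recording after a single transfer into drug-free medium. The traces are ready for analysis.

The existing recordings are suitable for this question. A single medium change underestimates recovery when Bmal1-null explants, whose rhythms depend on intercellular coupling, have spent days in H-89 or MDL-12,330A. Those cultures usually need a second change before they restart. All of our explants are wild type, and such tissue resumes cycling immediately after the first, so we will proceed with a standard before-and-after comparison.

We will subtract slow drift from each trace and omit the first day after transfer from period estimation, because the medium change can produce a transient peak. An explant will count as rhythmic if it shows at least three successive peaks about a day apart. Its period in each recording window will be the mean interval between peaks.

For every rhythmic explant, we will subtract the baseline period from the post-washout period. We will then report the difference in mean change between the inhibitor and vehicle groups, with a 95% confidence interval, treating each animal as an independent unit. The fraction of rhythmic explants in each group will accompany that estimate.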